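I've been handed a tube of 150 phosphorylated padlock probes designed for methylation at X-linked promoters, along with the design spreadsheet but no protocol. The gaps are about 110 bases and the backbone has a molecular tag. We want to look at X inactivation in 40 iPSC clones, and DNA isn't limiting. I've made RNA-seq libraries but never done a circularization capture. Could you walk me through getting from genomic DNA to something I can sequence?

You'll bisulfite convert the DNA, hybridize the probes, fill and ligate the gaps, digest everything linear and amplify the circles, which takes about three days. First confirm from the spreadsheet that the arms target converted sequence, and identify the tag position and backbone primer sites so you can order matching indexed primers.

Convert 1 µg per clone with a column kit. Combine about 300 ng of converted DNA with roughly 20 fmol of total probe pool in 10 µl of Ampligase buffer. Heat to 95°C for five minutes, cool slowly to about 58°C and hold for 16 to 20 hours under a heated lid.

With the tubes still on the block, add 5 µl of fill mix in the same buffer, containing 5 units of Ampligase, about 0.3 µl of Hemo KlenTaq and dNTPs to give 10 µM each. Incubate for two hours. Avoid ordinary Taq and PCR levels of dNTPs, which can degrade or displace the ligation arm. Only then cool, add 20 units of exonuclease I and 100 of exonuclease III, digest for an hour at 37°C, and inactivate at 95°C for five minutes.

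Amplify a few microlitres, choosing the cycle number by qPCR, usually 18 to 25. The right band is about 110 bases larger than the empty-circle product. Bead purify, pool and gel extract if both appear. Sequence paired 150-base reads with around 20% PhiX, aiming for 300,000 pairs per clone. Extract the tags, trim the arms, align with Bismark and deduplicate by tag and probe.

Pilot first on male DNA, female blood DNA and water, trying fivefold less and more probe. Also try a 16-hour fill at 50°C with 5, 50 and 500 nM dNTPs, using Stoffel fragment if available, since with that enzyme less nucleotide can give more filled circles. This varies between labs and enzymes, so sequence the pilot and choose by insert fraction and targets covered. If empty circles dominate, reduce probe and dNTPs. Expect perhaps half the probes to give usable depth, possibly fewer at CpG-dense promoters, and cover any essential gaps with amplicons.

Promoters subject to inactivation should be near zero in males and roughly 30 to 50% methylated in females. Lower values in female clones suggest erosion or reactivation, so record passage numbers and check XIST expression too.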